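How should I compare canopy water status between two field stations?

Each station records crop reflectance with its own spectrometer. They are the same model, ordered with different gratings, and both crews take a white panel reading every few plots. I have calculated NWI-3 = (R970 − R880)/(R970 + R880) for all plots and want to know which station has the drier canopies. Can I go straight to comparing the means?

**Best answer:** Put the instruments on one scale first. Different gratings can offset this index despite white referencing, mimicking a station difference. Evidence on the size and direction is thin, so measure it yourself.

Read the same wet and dry plots simultaneously with both units, matching geometry, panel and smoothing. Plot d = NWI(A) − NWI(B) against each pair's mean. If it is flat, add mean d to B's values. Otherwise, use Deming regression. Verify on held-out plots, and interpret only station differences exceeding the combined sampling and calibration uncertainty.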